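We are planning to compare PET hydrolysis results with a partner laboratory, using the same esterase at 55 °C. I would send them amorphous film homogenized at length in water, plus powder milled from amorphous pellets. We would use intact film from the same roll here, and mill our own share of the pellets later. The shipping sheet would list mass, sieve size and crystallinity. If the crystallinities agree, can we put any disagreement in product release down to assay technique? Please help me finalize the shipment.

What stands out is that the two laboratories would use differently processed PET, with only crystallinity to vouch for its physical state. Lengthy homogenization in water lowers the mobile amorphous fraction of film and raises its rigid amorphous fraction, leaving crystallinity much the same. Your sheet would miss that difference, so you could not blame a disagreement on technique alone.

1. Prepare one batch of each substrate and divide it between the laboratories, keeping some unground stock.
2. For the pellet batch, pre-freeze in liquid nitrogen and then mill.
3. Run dry portions of both batches and both stocks on a differential scanning calorimeter calibrated for heat capacity. Use the first heating, before melting removes the effects of preparation.
4. Measure the heat-capacity step at the glass transition per gram, and divide it by 0.405 J/(g·K). This gives the mobile fraction, because nothing else contributes to that step.
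5. Subtract the magnitude of the cold-crystallization enthalpy from the melting enthalpy, both per gram, and divide by 140 J/g for crystallinity.
6. Subtract those two fractions from one for the rigid fraction. Put all three on the sheet, before and after grinding, together with the preparation method.

You may ask whether this is sure to work. You can rely on a smaller step at equal crystallinity to reveal that mobile PET has turned rigid. A gain in digestion from pre-freezing is less certain for your esterase. The roughly twofold advantage applies to Cut190*SS over three days at 63 °C, between powders from different mills, where surface area could also explain it. To find out for your assay, try milling the same lot in the same mill with and without freezing, and compare product release from equal masses in parallel before the plateau.

Ship half of each characterized batch, and run your side of the comparison on the other half.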